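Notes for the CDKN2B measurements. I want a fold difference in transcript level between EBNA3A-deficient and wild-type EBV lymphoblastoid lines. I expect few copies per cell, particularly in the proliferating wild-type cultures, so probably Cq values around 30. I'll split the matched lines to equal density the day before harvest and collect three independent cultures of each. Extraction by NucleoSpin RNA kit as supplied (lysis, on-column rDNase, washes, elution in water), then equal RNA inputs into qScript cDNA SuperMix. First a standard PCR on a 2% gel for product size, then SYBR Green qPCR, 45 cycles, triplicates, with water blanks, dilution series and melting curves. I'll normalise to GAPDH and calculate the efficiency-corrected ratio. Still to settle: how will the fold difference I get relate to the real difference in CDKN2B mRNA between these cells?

With so few transcripts, I first wonder about genomic DNA. An equal background in both samples would not cancel: it would inflate the lower, wild-type value proportionally more and compress the ratio. Water blanks would miss it, as would melting curves if the products were identical. But my extraction includes DNase as well as column purification. If roughly 0.1 to 1% of the DNA survives, that leaves 0.002 to 0.02 gene copies per cell, against perhaps one cDNA copy. That means an error of a few percent at most, whereas substantial compression would need largely failed digestion or much scarcer mRNA than I expect. A no-RT reaction at least five cycles later than the sample would confirm this cheaply.

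I also ask whether GAPDH is equivalent in both lines, since the deficient cells may grow more slowly. Any change would pass directly into my ratio. Splitting to equal density limits differences in culture state, so I expect a modest shift, relevant mainly if the CDKN2B difference is small. With equal RNA inputs, I can check that the raw GAPDH Cq values agree within about half a cycle.

I therefore expect my efficiency-corrected ratio to approximate the real fold difference in CDKN2B mRNA relative to GAPDH, probably with higher levels in the deficient cells. A Cq around 30 is normally quantifiable, provided my dilution series covers it, and I can proceed as planned.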